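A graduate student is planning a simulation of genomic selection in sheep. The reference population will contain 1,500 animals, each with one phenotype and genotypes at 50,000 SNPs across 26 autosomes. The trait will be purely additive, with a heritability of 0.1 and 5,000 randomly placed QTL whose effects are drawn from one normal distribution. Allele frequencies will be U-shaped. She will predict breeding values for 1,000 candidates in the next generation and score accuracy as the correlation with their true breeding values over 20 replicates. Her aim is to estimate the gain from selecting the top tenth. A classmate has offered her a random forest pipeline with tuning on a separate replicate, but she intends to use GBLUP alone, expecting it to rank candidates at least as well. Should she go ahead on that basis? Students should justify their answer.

GBLUP is equivalent to a regression on all SNPs in which the effects add together and come from one normal distribution. The student's trait is very close to that description. With 5,000 QTL, no dominance and no epistasis, nearly every chromosome segment carries a small effect, and the best strategy is to shrink all the estimates and sum them.

A random forest can gain when a few loci dominate or when loci interact. Neither is expected here. Each tree splits on a limited number of markers and estimates effects from ever smaller groups of animals, which is an inefficient way to add up thousands of tiny contributions. Tuning on a separate replicate keeps the comparison honest, but it cannot create structure for the forest to exploit.

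The U-shaped frequencies deserve a closer look, because rare QTL may be poorly tagged by SNPs. However, the forest would see the same markers and have the same few carriers to learn from. Effects are also drawn independently of frequency, so rare QTL each contribute little variance and do not become hidden major genes. Imperfect tagging should lower accuracy without reversing the order of the methods.

Low heritability might also seem to call for a more flexible learner. In fact, 1,500 records at a heritability of 0.1 provide little information, which makes strong shrinkage especially valuable. Accuracy will probably be modest, depending on effective population size and how closely the candidates are related to the reference animals. Predicting just one generation ahead leaves little time for recombination to erode marker associations.

Finally, does a correlation answer her question about gain? Expected gain is selection intensity multiplied by accuracy and the genetic standard deviation among candidates. For the top tenth, intensity is about 1.755, so an accuracy of 0.4 would imply roughly 0.7 genetic standard deviations. This relies on approximately normal breeding values, which so many small effects should provide. Scoring against true values avoids phenotypic noise in the evaluation, and 20 replicates should give a useful mean and spread.

She should go ahead with GBLUP alone. A forest might win an occasional replicate by chance, but it is very unlikely to rank candidates better on average under this design.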